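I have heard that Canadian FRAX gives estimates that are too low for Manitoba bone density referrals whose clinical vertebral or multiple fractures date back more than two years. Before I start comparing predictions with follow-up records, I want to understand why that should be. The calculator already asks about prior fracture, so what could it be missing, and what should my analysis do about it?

Most people would first add femoral neck density, hoping that it captures the extra fragility. That won't close the gap. With density entered, major osteoporotic fractures still run about 30% above prediction after either history, and hip fractures about 70% above after multiple fractures.

The cause is probably the yes/no input, which treats one broken wrist the same as a broken vertebra or three separate fractures. Falls and reasons for referral may contribute too, and some of the hip gap may be general underprediction.

I can at least see whether the excess follows history. I'll form five groups: no fracture, hip, vertebral, another single fracture, and multiple fractures. In each, I'll divide observed ten-year incidence, treating death as a competing risk, by mean predicted probability. An excess only in the vertebral and multiple groups supports targeted multipliers, whereas a similar excess throughout calls for general recalibration.

For Manitoba referrals, I'll multiply major osteoporotic probability by 1.3 after either history and hip probability by 1.7 after two or more fractures, adding nothing for hip fracture itself.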